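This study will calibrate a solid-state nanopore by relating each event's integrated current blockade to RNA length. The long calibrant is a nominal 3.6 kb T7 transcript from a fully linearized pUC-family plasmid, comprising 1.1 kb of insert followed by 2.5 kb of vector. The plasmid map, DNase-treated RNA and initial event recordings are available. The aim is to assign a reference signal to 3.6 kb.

**Template review.** We will first measure the distance from the transcription start to the origin's near edge, following the polymerase's direction. A pUC origin can terminate roughly half of passing T7 polymerases despite complete linearization. Averaging all events would then assign 3.6 kb to a mixture of lengths.

**Calibrant replacement.** If that distance is under 3.6 kb, we will add enough insert to cover the shortfall and end the template before the origin. We will verify that it has one T7 promoter and that its DNase-treated RNA gives one denaturing-gel band. This RNA will define the reference signal.

**Existing material.** The precise stop is unknown, and its strength in our orientation and conditions needs checking. We will look on the gel for a product ending within the origin, and for a corresponding population of smaller events. Termination will be estimated as S/(S + F), where S and F are the short and full-length band intensities, each divided by its length. Nanopore counts need no such division, although capture rates may depend on length.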